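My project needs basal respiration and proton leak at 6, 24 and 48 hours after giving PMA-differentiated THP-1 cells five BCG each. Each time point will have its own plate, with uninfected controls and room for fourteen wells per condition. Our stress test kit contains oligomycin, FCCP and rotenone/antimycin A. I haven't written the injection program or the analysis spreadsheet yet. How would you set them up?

Design them together, because the spreadsheet will borrow a number from the end of each run to describe its beginning. Such borrowing assumes that the assay hasn't changed that number. Cells can react to being probed, and any extra background they generate gets charged against their earlier activity.

The borrowed number here is the non-mitochondrial rate after rotenone/antimycin A. Heavily infected macrophages can consume more oxygen after FCCP and those inhibitors than they did at baseline, probably owing to an oxidative burst. Basal respiration and leak would then be negative. A smaller rise would give believable underestimates, and if it varied with time after infection, it would distort your time course.

For these two parameters, measure the non-mitochondrial rate in matched wells that receive no FCCP. On every plate, divide each condition into two groups of seven. Load oligomycin in port A and rotenone/antimycin A in port C for both. In port B, load FCCP for one group and vehicle for the other.

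In the spreadsheet, normalize the rates and average the vehicle group's minima after port C, separately for every condition and time point. Check that the groups agree before port B. Then take the last baseline minus that average as basal respiration, and the oligomycin minimum minus that average as proton leak.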